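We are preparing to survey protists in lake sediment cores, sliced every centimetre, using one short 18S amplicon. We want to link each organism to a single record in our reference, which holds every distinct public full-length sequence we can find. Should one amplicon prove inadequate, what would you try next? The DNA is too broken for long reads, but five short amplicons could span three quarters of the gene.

Notice that the reference keeps every variant, while the assay sees only portions of each. In any such lookup, a record stays ambiguous as long as one other record differs from it solely in the unseen portions, and large collections offer many chances of that.

I suspect that your heavily sequenced protist lineages have just such neighbours. Five amplicons should shorten the candidate lists, but you could exhaust scarce core material and still lack single matches for most organisms.

In bacteria, six error-free amplicons covering 80% of 16S distinguish only about 40% of unclustered Greengenes sequences, compared with 21% for V4. Your rate could be higher or lower, so make a computer count your next step. Run the five primer pairs against the entire reference, tolerating about two mismatches each. Retain only the bases to be read, and group records with the same sequences and amplification failures. The fraction that amplify and have no companion is your planning rate. If it is too low, make groups of records the survey's unit.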